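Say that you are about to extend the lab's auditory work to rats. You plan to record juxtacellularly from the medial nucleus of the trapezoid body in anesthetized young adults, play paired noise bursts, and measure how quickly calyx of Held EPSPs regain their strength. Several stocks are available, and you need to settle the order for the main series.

1. Start with a few animals of your preferred stock. Good hearing alone is not enough: some mice hear well yet have fast spontaneous firing and almost no sound-evoked depression. That is a reason to check your rats.
2. Measure each cell's firing rate in silence, because a grand average could conceal strongly depressing quiet cells.
3. Play 400 ms noise bursts at 80 dB SPL. Divide the mean maximum EPSP slope in the last 50 ms by the pre-sound value. Slope stays readable when the EPSP peak merges with the spike.
4. Plot this ratio against spontaneous rate, since rate alone does not qualify a stock. As a starting guide, suitable mouse cells fire below 20 Hz and retain about 60%.
5. If nearly all cells are fast and hardly weaken, try another stock first. If quiet cells hardly weaken either, check hearing and evoked firing before considering intrinsic resistance, because the sound may be driving them poorly.
6. If quiet, clearly depressing cells are common, order that stock and analyze its quiet and fast cells separately.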